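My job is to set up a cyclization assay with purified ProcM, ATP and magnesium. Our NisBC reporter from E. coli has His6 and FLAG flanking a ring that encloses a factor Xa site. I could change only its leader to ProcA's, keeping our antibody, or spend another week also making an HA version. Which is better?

The quick route assumes that a handle stays inert while chemistry happens beside it. But handles bring their own charge and stickiness. A capture tag built into an RNA-binding probe can bury the true target in background, probably by binding RNA itself.

Here FLAG would be presented to ProcM as part of its substrate. If it interferes, I'll see no protection and blame my enzyme preparation.

In cells, a FLAG reporter that suits NisBC can fail with ProcM, despite its promiscuity and the correct leader. HA can rescue it, probably by being more neutral. With purified enzyme that's only a suspicion, but changing synthetase warrants checking. I'll take the extra week and compare both tags at equal peptide concentration, with and without ProcM.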